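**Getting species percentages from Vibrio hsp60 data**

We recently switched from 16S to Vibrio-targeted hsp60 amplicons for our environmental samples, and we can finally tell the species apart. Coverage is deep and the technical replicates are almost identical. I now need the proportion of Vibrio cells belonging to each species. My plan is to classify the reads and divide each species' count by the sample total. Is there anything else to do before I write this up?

**Best answer:** Yes. That calculation will probably overstate *V. vulnificus* and *V. cholerae* wherever they occur. When either has 20–25% of the reads, its share of cells may be around half that. Each has two hsp60 copies, one per chromosome, and primer affinity may play a part as well. Some other vibrios can come out severalfold too low. Coverage and replication cannot show this, because every library has the same bias.

Resist just dividing those two species by two. Copy number does not account for the full spread, and the inflation shrinks as efficiently amplified species take over a sample. Measure it instead:

1. Collect hsp60 sequences from genomes, trim them to the amplified region, and keep both copies under clear labels.
2. Discard off-target reads, which may be most of your data. Begin with a 90% identity requirement against Vibrio references, as 80–85% can retain *Photobacterium*.
3. Classify what remains and add the copies together for each species.
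4. **Run even and uneven mixtures of counted cells of your main species through the entire workflow.** Starting from purified DNA would miss extraction differences.
5. Work out e = read share / cell share for every member of the even mixture.
6. Turn each sample's read shares r into cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j), where the sum covers all species. For those missing from the mixture, explore a range of e and report the resulting interval.
7. See whether the formula returns the known makeup of the uneven mixtures, and use the leftover error to judge uncertainty.
8. Check total Vibrio by qPCR, since samples containing few vibrios yield little usable sequence.

The sizes I quoted have a thin basis and have not been confirmed in field communities. Different primers, strains, cycling or neighboring species could alter or reverse them. If you cannot calibrate, publish the values as read shares and identify those two species as probable overestimates.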